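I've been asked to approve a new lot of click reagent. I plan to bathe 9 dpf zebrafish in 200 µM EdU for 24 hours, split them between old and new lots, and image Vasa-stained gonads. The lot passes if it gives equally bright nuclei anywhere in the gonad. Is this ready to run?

My signal depends on cells accepting a label as well as copying DNA, and any such added condition can hide active cells. At this age, multiplying germ cells can stay blank beside labelled soma, possibly through poor incorporation. Labs differ on this, so if I were measuring germ cell division, I'd check with phospho-histone H3.

But that error needs someone to interpret a blank germ cell. My criterion accepts any gonadal nuclei, and roughly two thirds of the somatic ones should label. Even if every germ cell stays dark under both lots, the verdict is unchanged. I'll run it as written, with matched imaging settings, and compare the brightness of the labelled nuclei.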